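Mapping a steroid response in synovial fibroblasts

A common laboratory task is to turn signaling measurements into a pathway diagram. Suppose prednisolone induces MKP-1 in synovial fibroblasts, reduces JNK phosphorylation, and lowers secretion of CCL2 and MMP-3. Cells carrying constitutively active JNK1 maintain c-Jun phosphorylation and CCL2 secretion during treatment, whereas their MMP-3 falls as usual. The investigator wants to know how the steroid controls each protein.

The telling detail is that MKP-1 inactivates several JNK isoforms, while the construct restores just one. JNK2 remains suppressed, so anything that depends on it may show no recovery. CCL2 is a positive control only for JNK1 function, and c-Jun, being a shared substrate, cannot show that the whole family's work has resumed. Assigning MMP-3 elsewhere at this stage could erase a real branch of JNK signaling. Five steps distinguish the possibilities.

1. List the isoforms that are expressed, those that prednisolone inhibits, and the one supplied. If only one is expressed or inhibited, specialization among isoforms cannot explain the result.
2. Treat steroid-free cells with two unrelated pan-JNK inhibitors, one at a time, and verify inhibition. A fall in MMP-3 with both points toward another family member.
3. Deplete the glucocorticoid receptor and MKP-1 individually during steroid treatment. Weaker suppression places MMP-3 downstream of them. Because MKP-1 also inactivates p38 and ERK, this result does not single out JNK.
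4. Deplete each isoform individually, demonstrate that its relatives are intact, and assay both proteins in the same supernatants. This is the most informative step, since specialization predicts that CCL2 will follow JNK1 and MMP-3 another isoform. When single depletions have no effect, combine them to expose redundancy.
5. Supply the implicated isoform in active form alongside prednisolone. Depletion establishes that it sustains MMP-3, whereas rescue tests whether the steroid acts by inhibiting it.

Match the conclusion to the evidence. The original experiment shows only that JNK1 is insufficient to restore MMP-3, and both prose and diagram should leave the family's role open. Agreement among steps two through four makes mediation by another isoform probable. A separate pathway is favored when verified inhibition of the entire family leaves MMP-3 unchanged, or when restoring every relevant isoform fails. Isoform roles vary with cell type and must be established in the cells being studied.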